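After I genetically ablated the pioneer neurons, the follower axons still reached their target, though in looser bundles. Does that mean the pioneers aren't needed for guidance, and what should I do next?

Not quite. Your result suggests that the pioneers are dispensable for reaching the target but help with bundling, provided they were gone before the followers grew out. Followers can often navigate using other cues, although more slowly or less accurately.

I would first check the timing and completeness of the ablation, because genetic killing often takes effect after pioneers have laid down an axon, and even remnants may guide followers. With hid in the pupal fly brain, removal can take days even when loss looks nearly complete in adults, though other tissues may clear faster. Fix animals just before and during follower outgrowth, and stain with a pioneer membrane marker independent of your driver.

- If pioneers or their axons remain, use an earlier driver or stronger effector, or laser ablate them before they extend axons. Choose the driver that leaves the least pioneer membrane during follower outgrowth while preserving the surrounding tissue.
- If they are gone, compare followers at two or three stages for arrival time, bundle width and wrong turns. An endpoint alone hides delays and corrected errors, so image live if you can.
- If followers navigate accurately and on time, test for redundancy by combining the ablation with partial loss of a likely guidance cue.

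Start with about 15 to 20 animals per group, scored blind alongside driver-only and effector-only controls. Also count the followers and check that the driver is off in them and in nearby glia, since damage to either could loosen bundles. If those checks hold, you can conclude that the pioneers are required for normal fasciculation but not for target finding.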